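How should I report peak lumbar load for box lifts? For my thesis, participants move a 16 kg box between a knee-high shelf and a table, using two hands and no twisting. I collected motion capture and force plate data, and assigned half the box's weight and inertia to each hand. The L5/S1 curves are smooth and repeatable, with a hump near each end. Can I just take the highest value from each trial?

A box's weight transfers gradually between the surface and the hands. Your hand force, F = −(m/2)(a − g), with box mass m, acceleration a and gravity vector g, assumes that the surface carries nothing. It is therefore unreliable in the first and last quarters of handling, just where your humps are. Peaks tend to come out high, by up to about 25%, with pickup peaks early and placement peaks late. The error repeats on every lift, so repeatability is no reassurance, and welding a box model to the hands won't cure it.

Since you need peaks, the best route is to put six-axis load cells in the handles and record them with the plates. Transform their forces, moments and application points into the lab frame using box markers. Apply those as external loads for the whole cycle, and remove the box's mass.

If you can't do that, proceed this way:

1. Locate pickup and placement on the box's vertical trajectory. It may start moving before the hands fully support it.
2. Cut each handling phase into quarters and take the early and late peaks separately, treating both as provisional.
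3. With measured ground reactions applied, plot the vertical pelvis residual, the fictitious force that balances your model. Its peak should be below 5% of peak net external force, and its root-mean-square (RMS) below 5% of that force's RMS. The peak matters most, because RMS can pass despite a short, large error. Distrust spinal loads at any spike.
4. Report mid-phase loads more confidently, without calling them the maximum. Describe unverified transfer peaks as uncertain in size and timing, and more likely high than low.
5. Get instrumented trials before making comparisons with injury limits or tuning a device.

Don't simply subtract 25%. Some peaks are barely affected, the evidence is thin, and results across labs are mixed, so test your own setup, even if that means borrowing handles.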